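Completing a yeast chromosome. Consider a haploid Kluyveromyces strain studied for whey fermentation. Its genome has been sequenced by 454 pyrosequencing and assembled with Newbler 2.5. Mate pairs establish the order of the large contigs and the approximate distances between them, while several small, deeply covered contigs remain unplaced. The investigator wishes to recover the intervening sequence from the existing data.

Such assemblies arise when reads from nearly identical dispersed repeats collapse into one contig, whose depth divided by single-copy depth approximates the copy number. The contig need not stop at the repeat boundary. It may continue into the flank of one copy, acquiring a tip that is wrong for every other copy.

A true bridge therefore often shows a strong overlap followed by a mismatching tip. Insisting on complete agreement loses the bridge, merging without trimming misplaces the tip, and simple concatenation also duplicates the overlap.

To recover the sequence, compare 1,000 bases from each gap edge with both strands of all contigs using BLASTN. Reasonable starting thresholds are E below 1e-10 and identity above 95%, calculated within the alignment. Accept correctly oriented extensions despite unaligned repeat tips, and continue until the edges connect. Because no tip-length limit is established, inspect each tip and look for its source beside another gap. Discard disagreeing tips, retain the unique flanks, and form a consensus containing each overlap once. Verify the result by mate-pair spacing and remapping.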